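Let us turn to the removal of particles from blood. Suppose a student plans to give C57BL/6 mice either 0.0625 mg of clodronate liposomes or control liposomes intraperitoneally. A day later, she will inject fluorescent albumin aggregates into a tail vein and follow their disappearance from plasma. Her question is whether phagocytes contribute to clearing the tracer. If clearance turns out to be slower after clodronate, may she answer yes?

She may. You will remember that even this small amount, injected into the abdomen, destroys most Kupffer cells by the following day. That causes trouble when someone assigns the outcome specifically to macrophages of the peritoneal cavity.

But listen to her question. It concerns phagocytes and specifies no tissue. Kupffer cells are phagocytes, so losing them is part of the treatment she intends. She should compare the two clearance curves as planned and, if the clodronate group is slower, conclude that phagocytes help remove the tracer.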